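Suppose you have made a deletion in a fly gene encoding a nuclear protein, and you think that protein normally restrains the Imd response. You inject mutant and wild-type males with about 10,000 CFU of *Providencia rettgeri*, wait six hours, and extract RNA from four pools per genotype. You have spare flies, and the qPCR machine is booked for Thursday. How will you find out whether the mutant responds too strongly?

Most people would reach for Diptericin. It shows nicely that Imd has switched on, but at this dose and time, *DptA* and *DptB* can look entirely normal in flies lacking a real inhibitor. They may already be fully induced, although that explanation is unproven.

First, make *Attacin D* your primary readout. In this infection it depends on Imd alone and can climb above the wild-type response. Keep Diptericin as an induction control if you like, but do not demand agreement.

Second, add *Defensin* for a hint about mechanism. Here it receives both Imd and Toll input. Losing Pirk, which acts near the receptor, raises it. Losing Pickle, which represses transcription driven by Relish alone, does not. So a rise in both transcripts fits general restraint, while a rise in *AttD* alone suggests selectivity.

Third, include unchallenged flies of each genotype and, if possible, an infected *pirk* mutant. If a transcript fails to exceed wild type in that mutant, your own negative means little. Change transcripts or try a weaker challenge.

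Fourth, calculate. Target Ct minus reference-gene Ct gives ΔCt. Subtract the mean ΔCt of infected wild type to get ΔΔCt, and report 2^(−ΔΔCt).

Fifth, reassess whenever you change the stimulus, because a transcript's inputs change too. With mixed heat-killed *E. coli* and *Micrococcus luteus*, even *AttD* draws on both pathways and can miss Pickle loss. Prefer transcripts whose induction vanishes in *Relish* mutants and persists in *spätzle* mutants.

Finally, confirm any phenotype by rescue or over a deficiency, since a background mutation can alter a single peptide gene's response.

This advice rests on two regulators and a few challenges at six hours, and other labs' results are mixed. Let your positive control tell you whether it holds at your bench.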